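Trimming a binding motif should show what the missing residue contributes to affinity. In a protein tail recognised by 14-3-3, however, removing the last residue also hampers the phosphorylation on which binding depends. Cells report near-total failure, while a synthetic, fully phosphorylated peptide binds only moderately less well.

Mutating a kinase's SH2 pocket should likewise isolate partner binding. Yet the domain can stay folded while its enzyme-activating surface is perturbed, which possibly accounts for some lost activity. When functions share structure, an experiment aimed at one can overstate its necessity.

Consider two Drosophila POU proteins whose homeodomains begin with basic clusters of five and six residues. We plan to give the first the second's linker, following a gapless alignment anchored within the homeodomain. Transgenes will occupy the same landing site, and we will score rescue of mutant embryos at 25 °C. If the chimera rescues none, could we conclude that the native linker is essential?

The exchanged segment abuts a separate functional element, so failure could be the sum of two lesions. The linker corresponds to the pocket, and the cluster to the activating surface. Without a gap, the alignment pushes the donor's first basic residue into the linker, and the chimera acquires a longer cluster. A merely useful linker could thus appear essential. In mouse Oct4, one such arginine apparently separates partial activity from none, whether through charge or spacing. Flies need their own test.

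To support the conclusion, align both ends of the clusters, leaving a gap within the shorter, and cut outside them regardless of overall length. Build versions with and without the extra residue, and consider a third with a neutral residue there to distinguish charge from spacing. Compare them with wild type at matched expression, crediting the linker only with the defect that persists throughout.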